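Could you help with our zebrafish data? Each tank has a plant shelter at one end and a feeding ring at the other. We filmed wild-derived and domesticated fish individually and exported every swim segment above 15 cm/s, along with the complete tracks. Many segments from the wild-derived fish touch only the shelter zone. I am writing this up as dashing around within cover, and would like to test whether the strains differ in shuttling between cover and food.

First, attach about one second of track before and after every segment, and reclassify it as shelter, feeder, both or neither. A fish can shoot out of cover, drop below your cutoff and glide to the feeder, leaving a shelter-only segment from a complete crossing. Your current labels therefore cannot show that it stayed in cover.

Compare strains under both labelings, using the longer paths for claims about shuttling. One second is not established for your fish, so see when speed returns to baseline and try half and double the margin.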